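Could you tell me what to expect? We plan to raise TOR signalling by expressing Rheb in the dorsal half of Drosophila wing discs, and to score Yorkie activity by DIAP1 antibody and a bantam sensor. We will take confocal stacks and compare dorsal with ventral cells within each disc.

Uneven staining between samples is the usual worry, but your internal comparison covers that. My concern is that you infer a process from markers that the genotype might remove independently. A lost marker then passes for a stopped process. Certain worm mutants enter meiosis yet lack the standard marker, HIM-3, for unknown reasons, and so appear blocked.

Expect less dorsal DIAP1 and a brighter sensor, meaning less bantam, which you could mistake for Yorkie inhibition.

High TOR lowers both without detectably reducing Yorkie activity, although that rests on limited evidence. Add fj-lacZ, ex-lacZ and a minimal diap1 enhancer reporter, with Yorkie knockdown as a control, and claim inhibition only if they fall, ideally along with enhancer occupancy. Keep them if you later inhibit TOR, when pouch Yorkie looks active, being more nuclear and less phosphorylated, yet binds and transcribes less.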